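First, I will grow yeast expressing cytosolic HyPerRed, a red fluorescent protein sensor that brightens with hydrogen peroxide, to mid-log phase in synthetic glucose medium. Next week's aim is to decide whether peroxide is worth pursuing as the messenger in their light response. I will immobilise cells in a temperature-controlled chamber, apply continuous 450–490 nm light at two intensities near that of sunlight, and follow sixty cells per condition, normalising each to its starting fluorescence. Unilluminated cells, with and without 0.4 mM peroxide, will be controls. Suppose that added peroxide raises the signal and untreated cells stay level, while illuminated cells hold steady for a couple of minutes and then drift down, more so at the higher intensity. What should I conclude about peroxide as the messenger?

A falling signal would suggest that light produces no peroxide only if the sensor behaved the same way in illuminated and dark cells. The controls show that it responds to added peroxide and tolerates the imaging, but neither receives the blue light.

HyPerRed is excited best near 575 nm, yet its absorption at 450–490 nm is not zero. Taking 100 mW per square centimetre as a sunlight-like intensity, and absorption at a tenth of the peak, each molecule would be excited a few times per second, or roughly two thousand times in ten minutes. If just one excitation in ten thousand disabled it, nearly a fifth of the signal would vanish. Those figures are illustrative, but continuous exposure clearly could make weak absorption matter. Sensors built on mApple, as this one is, can also brighten reversibly under blue light. The initial plateau might therefore be brightening, from peroxide or photoswitching, balanced against bleaching, which eventually wins and does so faster at higher intensity.

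Acidification could produce a similar decline, because the sensor dims as its chromophore becomes protonated, and stressed yeast can lower their cytosolic pH. Heating concerns me much less in a temperature-controlled chamber. Normalising and averaging sixty cells reduces expression differences and noise, but preserves any optical or pH effect they share.

There is also the size of the expected response. A 0.4 mM bolus is a large challenge, whereas signalling peroxide may be mostly captured by peroxiredoxins. A real rise could be small enough for modest dimming to hide it.

I would conclude that peroxide remains an open candidate. I am confident these traces cannot exclude it, and suspect light-driven sensor loss, though that is less certain. Before deciding, repeat the illumination with peroxide-insensitive HyPerRed-C199S to measure the combined optical and pH drift, and add peroxide to the working sensor during illumination to confirm that it still responds. A rise relative to the insensitive version would make peroxide worth pursuing.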